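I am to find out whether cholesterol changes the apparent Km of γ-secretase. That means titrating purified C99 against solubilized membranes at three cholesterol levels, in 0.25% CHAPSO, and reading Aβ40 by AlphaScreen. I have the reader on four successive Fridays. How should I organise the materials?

Anything I make at the start will be three weeks old by the end, and molecules can go on changing after we think we have stopped them. Sediment samples poisoned with mercury sometimes keep respiring in their vials.

My vulnerable material is C99. Limited experience shows that after freezing, especially beyond a week at −80°C, it can give a strong plateau while low-substrate points scatter, lag or step. Aggregates probably bridge the beads and exaggerate scarce product. Km could move either way, and I might credit cholesterol.

So I will purify C99 each Friday, neutralize and quantify it, and start all three titrations at once, reading promptly. Synthetic standards miss the artifact, so I will serially dilute real low-substrate reactions, and fit only data for which concentration times dilution factor stays constant.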